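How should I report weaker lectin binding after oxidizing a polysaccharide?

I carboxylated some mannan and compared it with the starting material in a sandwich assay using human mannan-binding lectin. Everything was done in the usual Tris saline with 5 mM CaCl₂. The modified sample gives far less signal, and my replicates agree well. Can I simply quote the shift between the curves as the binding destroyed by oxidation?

Best answer: Not yet. That buffer can understate the carboxylated sample's binding, even with calcium in enormous excess over its acid groups. Titrate both samples at 5, 30 and 100 mM CaCl₂, keeping each level through capture, washes and detection. For each, divide the modified concentration by the native concentration that gives the same unsaturated, blank-subtracted signal. If this ratio drops while the native curve holds still, the buffer caused some of the shift. Expect only partial recovery. Quote the ratio where it first levels off, adding concentrations if necessary, and show the full series.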